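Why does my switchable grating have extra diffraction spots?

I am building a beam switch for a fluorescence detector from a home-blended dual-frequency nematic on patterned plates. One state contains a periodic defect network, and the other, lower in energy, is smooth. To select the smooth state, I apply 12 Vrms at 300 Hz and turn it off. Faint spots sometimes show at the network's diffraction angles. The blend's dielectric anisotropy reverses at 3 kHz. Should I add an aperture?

Spots like these arise when pieces of the network return after switch-off. Low-frequency drive stands the bulk upright without reliably destroying the lines, so change your reset first. At roughly 8 Vrms, ramp from 9 kHz down to 1 kHz, taking tens of seconds. Around your 3 kHz crossover, vigorous director fluctuations should break the network apart. Wait at 1 kHz for a mostly vertical, line-free state, then power down. Evidence covers few mixtures, so check your blend at zero field over several cycles, using both diffraction and microscopy without polarizers.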